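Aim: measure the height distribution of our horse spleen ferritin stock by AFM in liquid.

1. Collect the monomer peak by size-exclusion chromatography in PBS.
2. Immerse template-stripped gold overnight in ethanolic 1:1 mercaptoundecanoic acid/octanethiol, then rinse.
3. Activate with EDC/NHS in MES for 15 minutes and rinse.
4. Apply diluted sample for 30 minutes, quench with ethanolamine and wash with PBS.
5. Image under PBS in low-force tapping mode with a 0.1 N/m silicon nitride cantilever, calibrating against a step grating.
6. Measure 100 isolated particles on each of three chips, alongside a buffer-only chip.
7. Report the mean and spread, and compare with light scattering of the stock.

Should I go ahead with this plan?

Ferritin is a fairly rigid shell about 12 nm across, which sets the scale for possible errors. Template-stripped gold carrying a thiol monolayer is typically rough by only a few tenths of a nanometre. The two thiols differ in length by about as little, so neither should obscure the particles. The tip will broaden them considerably, but this affects width rather than the height of isolated molecules.

Compression deserves a rough calculation. A 0.1 N/m cantilever deflected by one nanometre exerts 100 pN. Tapping forces are harder to specify, but loads of this order should indent a protein cage by around a nanometre or less. PBS also screens electrostatic forces within about a nanometre, limiting false height from differences in charge between protein and surface.

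The coupling chemistry could fail if the activated esters decayed before the protein arrived. Near neutral pH, however, they last from tens of minutes to hours, which suits a 30-minute incubation. PBS contains no competing amines, and rinsing away EDC prevents it from cross-linking the ferritin. Supply is ample too: 50 µL at 10 µg/mL holds several hundred billion molecules, whereas ten particles per square micrometre requires only a billion per square centimetre. Crowding is therefore likelier than scarcity, and it would be obvious in the first scan and easily handled by the planned dilution.

Finally, the two measurements describe slightly different things. AFM samples the purified monomer, while light scattering of the stock gives a hydrodynamic size weighted towards any oligomers. A somewhat larger scattering diameter would be expected and would not undermine the heights. Variable iron loading matters little because the mineral lies inside the shell.

None of these risks seems large enough to justify altering the procedure. I am fairly confident that it will give a sound monomer height distribution, probably centred around 10 to 12 nm, so go ahead as planned.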